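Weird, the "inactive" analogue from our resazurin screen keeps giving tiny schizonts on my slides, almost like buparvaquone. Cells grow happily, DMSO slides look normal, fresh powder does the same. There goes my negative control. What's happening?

Your analogue is probably active against the parasite. Resazurin mostly reports host metabolism, so it can miss even a reduction as large as buparvaquone's. There are three possibilities, likeliest first:

1. It lowers parasite load while sparing the host, perhaps because enough schizont remains to drive growth. See whether a higher dose deepens the effect.
2. It acts slowly. Treat for a week, redosing at each split, and watch for parasite-free cells and slowing growth.
3. The schizonts are merely more compact, in which case nuclear counts will be normal.

Start by counting parasite nuclei in 100 cells on your existing slides, blinded, then confirm by parasite to host DNA qPCR. A reproducible drop makes it a hit even if growth never slows. If you know the parent's target, test the analogue against it too. Use DMSO as your negative until another analogue passes microscopy, and look at the other "inactives", which may hide more hits.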